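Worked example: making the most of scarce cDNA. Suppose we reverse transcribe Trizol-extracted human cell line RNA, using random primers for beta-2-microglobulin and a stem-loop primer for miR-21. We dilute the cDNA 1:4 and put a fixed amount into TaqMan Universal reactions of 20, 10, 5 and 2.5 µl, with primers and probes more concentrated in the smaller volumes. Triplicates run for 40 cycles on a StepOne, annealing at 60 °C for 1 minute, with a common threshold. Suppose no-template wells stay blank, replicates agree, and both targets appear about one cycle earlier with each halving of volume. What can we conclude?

I start with what the instrument measures. Each well receives the same number of template molecules, so halving the volume doubles their concentration. With ROX normalization and a common threshold, crossing occurs at roughly the same concentration of cleaved probe. Half the volume then needs half as many product molecules, which takes one fewer doubling. I would predict about three cycles between 20 and 2.5 µl, just as observed.

Could altered efficiency be responsible instead? Tiny reactions are more exposed to evaporation, and here they contain higher concentrations of primers, probe and reverse transcription carryover. Over roughly 25 cycles, a change of about 3 percent in the amplification factor would shift Cq by one cycle, so it would not take much. But concentration already predicts the whole shift. Any substantial efficiency effect would have to add to it or subtract from it, and I see no such departure at any step for two quite different assays. Hidden effects that cancel each time seem unlikely.

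I also wonder whether extra probe simply makes the signal cross earlier. Before the plateau, cleavage is governed mainly by the amount of product, provided probe is already in adequate excess. More probe could raise the background and modestly improve the signal, but a large gain would again push the shift beyond one cycle per halving. The blank controls argue against reagent-generated signal.

I conclude that both assays scale down well to 2.5 µl under these conditions, with the earlier Cq explained by more concentrated template. I should therefore get about the same Cq from one eighth of the cDNA in 2.5 µl as from the full amount in 20 µl, a real saving for adequately abundant targets. This does not show a lower detection limit in copies per well, since rare targets still face sampling limits, and I would compare samples at one fixed volume.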